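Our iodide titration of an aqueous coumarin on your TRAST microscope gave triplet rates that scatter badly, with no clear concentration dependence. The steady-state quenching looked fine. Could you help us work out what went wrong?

I'd first suspect iodine or triiodide in the iodide stock. Micromolar amounts can quench a microsecond triplet while leaving nanosecond fluorescence untouched, which would explain your normal steady-state results.

- Check the stock for triiodide absorption near 350 nm, even if it looks colourless. Remake it fresh, keep it dark, and include about 0.1 mM thiosulfate in every sample, including the iodide-free one.
- The fit may be poorly constrained. Many coumarins form little triplet, so the crossing and decay rates can trade off. Suspect this if the raw curves change smoothly but the rates jump. Fit three or more powers globally, fixing the singlet lifetime at each concentration from lifetime measurements or your Stern-Volmer data.
- Oxygen or focus may have varied between samples. Use air-equilibrated solutions at one temperature and focal depth, and repeat the iodide-free sample between points to reveal drift.

Start by overlaying the existing curves and taking that absorption spectrum. Then measure one sample three times, remounting it each time, and compare with three separate preparations. That separates measurement scatter from chemistry.

If fresh samples reproduce but still show no simple trend, add a radical state to the model, since iodide can also take part in electron transfer. For the repeat titration, hold ionic strength constant with KCl and randomise the order.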